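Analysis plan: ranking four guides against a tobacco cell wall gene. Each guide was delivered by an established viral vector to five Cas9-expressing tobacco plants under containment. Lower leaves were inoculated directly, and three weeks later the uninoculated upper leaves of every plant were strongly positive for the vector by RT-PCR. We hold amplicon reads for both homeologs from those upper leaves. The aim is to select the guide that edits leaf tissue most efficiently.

The upper leaves of every plant carry the vector after direct inoculation, so delivery already works. Using tobacco as the rootstock beneath an inoculated Nicotiana benthamiana scion is useful when a vector enters tobacco poorly, as eggplant mottled dwarf virus does. That barrier is absent here, and we will add no grafts. For each plant and homeolog, we will divide indel reads by total reads, then rank guides by their means, treating plants as replicates. Because the endpoint is leaf editing, no allowance for losses during regeneration is needed.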